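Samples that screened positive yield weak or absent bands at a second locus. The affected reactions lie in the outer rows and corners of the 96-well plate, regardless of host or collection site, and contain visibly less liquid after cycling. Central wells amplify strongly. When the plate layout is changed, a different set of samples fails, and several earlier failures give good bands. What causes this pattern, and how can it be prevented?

This is evaporation from the edge wells, where the seal and heated lid make the poorest contact. Water loss concentrates the reagents until amplification fails. The causes, likeliest first, are:

- Poor sealing. Use PCR-rated film and press around every rim with an applicator, or switch to strip caps or heat sealing.
- Uneven lid pressure or warped plates. Use rigid plates that fit the block, with the lid at about 105 °C and a compression pad if permitted.
- Small volumes. Use 25 µL to tolerate slight losses.

To check, cycle a well-sealed plate containing 25 µL of dyed water per well and compare volumes. If the edges still dry out, try another cycler or use only the inner 60 wells. Repeat all affected samples before scoring any as negative.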